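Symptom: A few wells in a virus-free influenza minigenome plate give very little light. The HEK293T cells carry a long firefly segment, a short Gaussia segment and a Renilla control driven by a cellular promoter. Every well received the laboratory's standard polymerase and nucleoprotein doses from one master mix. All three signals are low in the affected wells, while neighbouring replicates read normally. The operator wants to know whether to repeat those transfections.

Repeat them, and treat the weak wells as technical failures.

Dim wells deserve a different interpretation when an experiment raises polymerase without raising nucleoprotein. That change can reduce real output, particularly from the longer reporter, even as the normalised ratio looks better. Discarding such wells would throw away a treatment effect.

Here, one master mix supplied the whole plate, so the weak wells and their healthy neighbours were given the same plasmid proportions. Renilla, which does not depend on the viral polymerase, also fell. Those observations point to an ordinary problem with delivery, cell number or sample handling.

1. Inspect any remaining cells or plate images for sparse or detached monolayers.
2. Check for missed additions, pipetting errors and incomplete lysis.
3. Apply the usual exclusion threshold to Renilla, and record which wells fail. Do not use Gaussia for this purpose, since it depends on the machinery being assayed.
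4. Repeat with the standard mix and confirm that replicates agree.

There is no need to titrate the support plasmids or add single-reporter conditions to resolve this fault.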